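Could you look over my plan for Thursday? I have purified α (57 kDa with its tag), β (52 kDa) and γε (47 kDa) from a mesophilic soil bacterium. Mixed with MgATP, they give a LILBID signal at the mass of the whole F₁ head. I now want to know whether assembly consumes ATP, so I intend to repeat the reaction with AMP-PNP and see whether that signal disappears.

Add ADP and ATPγS to your plan. AMP-PNP can leave nothing larger than α₂β₂γε even when assembly needs no hydrolysis, because the third αβ pair seems especially sensitive to changes at the nucleotide site.

Run ATP, ADP, ATPγS, AMP-PNP and no nucleotide together. Mix α, β and γε at 3:3:1 with 2 mM each of nucleotide and MgCl₂ for one hour at 4 °C. Keep both additives in the ammonium acetate measurement buffer, since dilution dissociates the complexes, and desorb gently.

Your expected masses are 47 + 109n, giving 156, 265 and 374 kDa. Mark M/z for charges one to five, with and without ε. Assign the largest complex in each sample, trusting an absence at 374 kDa only if ATP gives that species under identical settings. Confirm absences by size-exclusion chromatography.

Complete rings with ADP would show that hydrolysis is unnecessary, even if AMP-PNP stops at 265 kDa. Evidence for that stop is narrow and labs' results are mixed, so let these five tubes decide for your enzyme.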